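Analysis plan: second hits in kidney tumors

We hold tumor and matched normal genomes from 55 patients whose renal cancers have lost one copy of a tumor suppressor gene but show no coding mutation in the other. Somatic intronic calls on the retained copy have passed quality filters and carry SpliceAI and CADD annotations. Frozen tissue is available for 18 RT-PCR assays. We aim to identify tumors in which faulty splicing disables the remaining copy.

Allocation. Six assays will go to general predictor hits, eight to branchpoint candidates and four to new acceptors, adjusted for how well each gene fits the tumor. We will never re-sort the combined list by SpliceAI. Branchpoint damage can score as low as zero, so a more generous threshold would still lose candidates.

Branchpoint candidates. All filtered calls will enter BPHunter. We will retain substitutions and deletions scoring at least 3 out of 10 whose span includes a branchpoint or its two upstream bases on the transcribed strand. Complete motif loss and hits at the branchpoint or −2 will lead, particularly at an intron's sole site.

New acceptors. Any call creating an acceptor dinucleotide between the branchpoint and natural acceptor will be flagged, regardless of predicted strength.

Readout. Primers will detect skipped exons and partly or wholly retained introns.

Limits. The ranking was developed for germline disease, and its value in tumors is uncertain. We will confirm recovery of published examples of both classes. Missplicing alone will not establish that a mutation drives the cancer.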